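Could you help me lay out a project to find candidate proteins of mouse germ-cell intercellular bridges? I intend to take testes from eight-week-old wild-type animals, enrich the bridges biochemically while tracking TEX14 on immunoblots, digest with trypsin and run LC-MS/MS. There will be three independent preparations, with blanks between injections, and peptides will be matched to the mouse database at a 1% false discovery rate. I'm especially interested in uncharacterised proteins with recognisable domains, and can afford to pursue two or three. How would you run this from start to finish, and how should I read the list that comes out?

Let's follow a bridge out of the testis. We decapsulate, disrupt the tissue in cold buffer with protease inhibitors, and enrich by detergent extraction and differential centrifugation. The sturdy ring should survive, although loosely attached proteins will wash away. Rings trapped in debris could leave with the first pellet, so we blot every fraction for TEX14 and check microscopically that our chosen one contains rings.

What travels with them? Adult testes supply sperm-tail fibres, chromatin and cytoskeleton, which also resist detergent and may outweigh the bridges. That crowds the list but shouldn't prevent discovery. We reduce it with nuclease treatment and a density step, and keep input and a neighbouring TEX14-poor fraction for comparison.

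Next, undissolved rings could be lost before digestion. We therefore solubilise in hot SDS, confirm that TEX14 leaves the pellet, then reduce, alkylate, remove detergent and add trypsin. We run all three preparations and their comparison fractions by LC-MS/MS. Finding TEX14, KIF23, RACGAP1 and CEP55 would show that bridge material reached the instrument.

We should get a useful candidate list containing known bridge proteins among many bystanders. The 1% false discovery rate, applied at protein level too, concerns identification and says nothing about location, while absence excludes little. We rank proteins with at least two unique peptides in all three preparations by co-enrichment with TEX14, then by germ-cell expression and domains. For our best two or three, we stain testis sections with validated antibodies, and call them bridge proteins if they localise to TEX14 rings.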